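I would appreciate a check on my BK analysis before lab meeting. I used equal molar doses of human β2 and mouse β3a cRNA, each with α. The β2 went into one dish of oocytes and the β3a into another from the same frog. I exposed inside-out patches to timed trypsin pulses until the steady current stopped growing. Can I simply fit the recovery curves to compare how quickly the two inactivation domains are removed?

Each oocyte received only one kind of β subunit, so your direct comparison is appropriate. Equal doses become misleading when human β2 and mouse β3a are expressed in the same cell. There β2 dominates, and you would need excess β3a and a fitted factor relating injected to effective ratios. Your subunits never compete, which leaves no such factor to estimate.

For each patch, divide steady current by its fully digested value and plot the result against cumulative time in trypsin. Fit f = [1 − exp(−t/τ)]^n. The time constant describes removal of an individual domain, and the exponent captures the lag that arises because a channel keeps inactivating until its last domain is gone.

An exponent near four supports full occupancy. If yours is much lower, check whether the β dose was saturating. Confirm also that both groups saw the same enzyme concentration and digestion conditions.

Then report τ and its spread across patches for each subunit. Expect β2 to be around sevenfold slower, and read that difference as a difference in susceptibility to trypsin.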